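When you clear tissue for fluorescence imaging, it is natural to treat an index-matching medium such as RIMS as harmless to dyes and to blame weak signal on staining, scattering or bleaching. However, media containing iodinated contrast agents reduce fluorescence. In iohexol-based media, the reason is the iohexol (Histodenz) itself, which dims xanthene dyes such as fluorescein, rhodamine and Alexa Fluor 488. Lower iohexol concentrations preserve more signal.

When preserving fluorescence is the priority, use less iohexol and make up the refractive index with other solutes, as OPTIClear does. It contains 32% iohexol, 25% 2,2′-thiodiethanol and 20% N-methylglucamine, all w/v in water, adjusted to pH 7–8 with hydrochloric acid. Its refractive index is 1.47–1.48. Incubate tissue for at least six hours at 37 °C and image in the same solution.

This reduces the dimming without eliminating it. Most dyes are compatible with OPTIClear, but the three named above and DyLight dyes still need more laser power than in buffer. Fluorescein and Alexa Fluor 568 bleach no faster in it.

In immunostained human brain, OPTIClear and RIMS look similar at first, so RIMS remains reasonable if you image promptly and have enough signal. CUBICScale and PROTOS give clearer tissue and remain good choices when transparency matters most. After three days in the medium, staining appears better preserved in OPTIClear than in any of these, although the evidence is qualitative. That advantage may involve more than its iohexol content, so lowering iohexol in another recipe might not reproduce it. Which medium is brightest for fluorescent proteins, sparse synaptic puncta or other tissues isn't established.

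Before committing valuable samples, image spare stained slices in buffer, then in RIMS or OPTIClear with identical settings. Compare signal over background near the surface and at the depth you need, both after equilibration and after your usual delay. Staining can remain visible for over a year in OPTIClear but fades, so prefer PBS for storage, although how much this helps isn't established.

If both media leave the signal too dim, first try a non-xanthene dye such as Alexa Fluor 647. Whether it escapes the dimming isn't established, so repeat the comparison, and try an iodine-free medium if it fails. Otherwise, switch to OPTIClear if it gives better signal over background, and keep RIMS if it does just as well.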